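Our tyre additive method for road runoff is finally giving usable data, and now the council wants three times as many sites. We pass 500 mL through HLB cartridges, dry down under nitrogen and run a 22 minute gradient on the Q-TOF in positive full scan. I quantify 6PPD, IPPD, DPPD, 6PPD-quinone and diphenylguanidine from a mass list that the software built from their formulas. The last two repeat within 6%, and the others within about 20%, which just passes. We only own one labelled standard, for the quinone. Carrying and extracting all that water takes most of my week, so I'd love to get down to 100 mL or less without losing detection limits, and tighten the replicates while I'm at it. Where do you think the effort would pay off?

Your best return is probably in controlling oxidation, since the three poor performers are all easily oxidised phenylenediamines. Start with the data you already have. Your mass list probably assumes protonated molecules, but these compounds can also form radical cations and quinonediimines in the source, so you may be counting a small, variable share of the signal.

Extract these ions, given in the order protonated molecule, radical cation and protonated diimine:

- For 6PPD, use 269.2012, 268.1934 and 267.1856.
- For IPPD, use 227.1543, 226.1465 and 225.1386.
- For DPPD, use 261.1386, 260.1308 and 259.1230.

If they coelute, sum them in both standards and samples and see whether precision and signal to noise improve. A diimine at its own retention time formed before the source. Then inject one extract six times. Scatter near 20% implicates the source or integration, a steady decline suggests decay in the vial, and tight results point to preparation.

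After that, I would work in this order:

- Extract 100 mL and inject five times the fraction, for example by going from 1 mL final volume to 0.5 mL and from 2 to 5 µL injected. The column sees the same analyte and matrix load, but watch diphenylguanidine's peak shape and your blanks.
- Stop evaporating to dryness. Keep samples cold in amber glass, extract within a day, and trial ascorbic acid at about 0.1 g/L, checking that quinone recovery holds.
- Buy labelled 6PPD and add it at collection, because the labelled quinone cannot track the parents' losses. Add labelled DPPD if that compound still scatters.

Before switching, compare both volumes on split runoff samples and recheck detection limits with seven low spikes. If 100 mL falls short, borrowed triple quadrupole time or online SPE could bring you down to a few millilitres. I would leave the gradient alone, since it runs unattended and shortening it risks more suppression.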